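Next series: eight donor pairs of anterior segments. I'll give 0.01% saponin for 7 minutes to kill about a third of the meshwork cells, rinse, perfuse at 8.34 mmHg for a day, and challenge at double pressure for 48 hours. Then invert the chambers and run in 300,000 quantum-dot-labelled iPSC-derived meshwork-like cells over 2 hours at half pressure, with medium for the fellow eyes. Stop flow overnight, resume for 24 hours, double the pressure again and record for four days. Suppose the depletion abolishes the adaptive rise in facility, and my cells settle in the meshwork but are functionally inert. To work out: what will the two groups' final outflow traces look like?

Anterior segment perfusion was developed on donor eyes and relies on an intact outflow pathway, with living meshwork cells remodelling matrix in response to stretch. These segments retain the pathway, so they still conduct fluid, but by assumption they have lost the adaptive response.

Extra recovery time, inversion or the overnight stoppage might conceivably restore it. That would require survivors to replace much of the lost population or its function within about a week. Adult meshwork cells divide slowly, and a pause in flow supplies no new ones, so this is unlikely. Both eyes also receive the same handling.

The 300,000 added cells could instead obstruct drainage. They may lower baseline facility somewhat, but a large effect would require extensive plugging, which is unlikely for dispersed cells entering a depleted meshwork. Any offset would appear during the 24-hour baseline and would not create adaptation.

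Both traces should therefore step up to roughly twice baseline flow when pressure rises from 8.34 to 16.68 mmHg, then stay essentially flat for four days. Facility normalized to each eye's baseline will remain near 1, with the groups overlapping and neither showing the gradual adaptive rise, despite visible quantum dots in the transplanted meshwork.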